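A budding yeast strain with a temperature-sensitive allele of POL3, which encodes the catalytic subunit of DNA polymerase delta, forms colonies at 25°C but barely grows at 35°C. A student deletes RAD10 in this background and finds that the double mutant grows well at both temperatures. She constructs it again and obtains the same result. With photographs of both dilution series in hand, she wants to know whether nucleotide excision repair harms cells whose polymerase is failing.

The customary response is to accept the second construction as confirmation and blame the repair pathway. Yet both constructions passed through the same selection. A faulty polymerase can generate mutations, and its poor growth favors any that help, potentially even at 25°C. Because many temperature-sensitive proteins are unstable, both strains may simply have recovered their polymerase.

Begin, therefore, by measuring Pol3. Grow the wild type, the single mutant, and the two isolates that were photographed at 25°C. Shift them to 35°C until the single mutant's protein is depleted, using a short time course to find the interval. Immunoblot with a loading control and compare each double mutant with the single mutant. An isolate that retains Pol3 cannot reveal how cells tolerate a shortage of it. Describe its growth as associated with restored protein, and make no claim about repair.

Next, delete RAD2 in the single mutant. Rad10 also works in recombination, so RAD2 provides a cleaner test of excision repair. If growth does not improve, that pathway is an unlikely explanation.

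Dissect fresh tetrads to see how newly formed double mutants behave, and include any expected interactions that earlier tests missed. Blot rare survivors, since they may be suppressed. A Pol3 degron provides an independent test.

Restored protein does not prove that a suppressor arose, because the deletion could itself affect abundance. Backcross to see whether good growth separates from the deletion, reintroduce RAD10, and sequence the pol3 allele.

A pathway role is reasonable when Pol3 stays low, other pathway deletions agree, and rescue follows the deletion and disappears on complementation. Low protein alone is insufficient, as a suppressor might restore activity or bypass the defect. If this allele makes a stable but inactive polymerase, the genetic tests must decide.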